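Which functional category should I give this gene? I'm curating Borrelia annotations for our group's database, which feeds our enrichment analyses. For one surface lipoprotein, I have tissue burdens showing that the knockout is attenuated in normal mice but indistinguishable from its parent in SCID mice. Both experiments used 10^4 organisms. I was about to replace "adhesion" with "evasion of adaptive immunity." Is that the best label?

Hold off, and record "no difference detected in SCID mice at 10^4." That inoculum may let a poorly attaching mutant catch up in a permissive host. The effect is not widely documented, so ask your colleagues to compare both strains in SCIDs at 10^3 alongside 10^4. A reproducible gap, with reliable parent infection and rescue by complementation, establishes a role beyond adaptive evasion. Relabel only if the strains remain equivalent near the parent's infectious threshold and the normal-mouse defect emerges with adaptive responses. Otherwise, your enrichment analyses inherit an unsupported label.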